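A radiochemist would naturally assume that washing fluoride off a cartridge with a neutral salt keeps the next reaction free of base. Yet protected amino acid esters heated in that mixture can still have their handedness scrambled, probably because the salt pushes basic ions off the cartridge.

An enzymologist adds spare iron with equal confidence, just to keep an oxygenase working. But if the product contains an oxygen–oxygen bond, an isomer can turn up in its place, probably because loose iron breaks that bond. In both cases, a helper brings along chemistry that nobody ordered.

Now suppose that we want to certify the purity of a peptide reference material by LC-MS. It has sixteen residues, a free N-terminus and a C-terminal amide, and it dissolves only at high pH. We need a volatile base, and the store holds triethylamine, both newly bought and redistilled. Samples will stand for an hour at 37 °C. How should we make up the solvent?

Our base, like the salt and the iron, is being trusted to do just one thing. Whatever else it delivers can alter a susceptible group, and the instrument will report the altered molecules as though they had always been there. The susceptible group here is the N-terminus, so we risk understating purity and rejecting good material. Unlike the enzymologist, we can't simply omit the additive.

Analogy won't identify the culprit, so learn this. Trialkylamines can carry their corresponding aldehydes, even when new or distilled, and these condense with peptide N-termini. Trimethylamine gives an extra 12 Da, triethylamine 26 and tripropylamine 40. The yield in dilute base is uncertain, so we must measure it.

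Give the aldehyde something else to react with first. Add n-propylamine at 7–9 mol% of the triethylamine, wait 20 minutes at room temperature, and then dissolve the peptide. Run an untreated portion alongside. A +26.016 Da peak made by the solvent should vanish with pretreatment.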